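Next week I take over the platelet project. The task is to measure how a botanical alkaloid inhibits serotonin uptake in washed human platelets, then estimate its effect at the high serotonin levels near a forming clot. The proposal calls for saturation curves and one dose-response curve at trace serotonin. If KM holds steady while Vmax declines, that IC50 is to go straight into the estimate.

Uptake counts come from transporters cycling between outward-facing and inward-facing states, and serotonin changes how much time they spend in each. An inhibitor that favors one state can therefore vary in strength with serotonin. That is probably, though not certainly, why noribogaine gains about threefold in potency at the human transporter in HEK293 cells when high serotonin is present for preincubation and uptake. Its KM gives no warning.

Platelets and this alkaloid may behave quite differently, but I'd be extrapolating across exactly that kind of gap. I'll find the platelet KM, then titrate the alkaloid with serotonin twentyfold below it and fivefold above it. I'll split each donor's platelets so that both levels are tested with and without serotonin beforehand, always with ten minutes of alkaloid pretreatment. The split matters because loading platelets could itself alter their internal serotonin or ions.

A lower IC50 at high serotonin in both sets would mean an uncompetitive component, whereas a fall only in the loaded set would mean prior exposure matters. For platelets bathed in serotonin near a clot, I'll use the high-serotonin, preincubated value.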